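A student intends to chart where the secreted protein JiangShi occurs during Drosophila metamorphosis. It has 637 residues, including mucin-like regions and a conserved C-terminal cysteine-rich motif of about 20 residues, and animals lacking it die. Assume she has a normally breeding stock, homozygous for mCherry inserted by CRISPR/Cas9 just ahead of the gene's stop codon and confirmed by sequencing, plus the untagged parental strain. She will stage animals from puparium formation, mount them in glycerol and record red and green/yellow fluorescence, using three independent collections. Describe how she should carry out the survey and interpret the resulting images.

She should image tagged and parental animals side by side and read reproducible red signal found only in the tagged stock as the location of JiangShi. She should collect white prepupae, age them at 25°C and sample roughly every 12 hours until eclosion at about four days, more often early on. Mounting, orientation and exposures should match across all three collections, with the puparium removed where practical after pupation.

The controls matter because cuticle, gut contents and developing eyes can autofluoresce. Signal that also appears in parental animals, often in the green/yellow channel too, is background.

A tag near the conserved C-terminal motif might conceivably disturb the protein. However, loss of JiangShi is lethal, and these flies breed normally with every copy tagged, so the fusion evidently works and reaches the sites where it is essential. Insertion at the native locus also retains normal regulatory sequences. She can therefore chart the signal by structure and stage, as a map of where this secreted protein accumulates, which need not be where it is made.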